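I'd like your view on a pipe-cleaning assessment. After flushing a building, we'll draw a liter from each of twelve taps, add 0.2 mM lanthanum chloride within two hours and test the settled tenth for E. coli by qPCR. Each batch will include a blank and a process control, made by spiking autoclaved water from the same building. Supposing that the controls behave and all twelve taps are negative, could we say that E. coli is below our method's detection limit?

Your positive control goes through a preparation step that the samples skip. A control vouches for samples only in the respects in which it resembles them, and if its preparation makes recovery easier, it will pass while they fail.

Autoclaving can do exactly that for lanthanum flocculation. The control may concentrate nicely while the untreated tap samples aren't concentrated at all, probably because their alkalinity is too low. Your real detection limit could then be around ten times higher than the control implies, or worse. Twelve negatives might lead you to credit the flush while bacteria remained above the limit you quoted.

To make the negatives meaningful, dissolve 1.68 g of sodium bicarbonate in every liter (20 mM) before adding the lanthanum. This greatly improves capture from fresh tap water, which pH adjustment between 7 and 9 fails to do. How much it helps depends on the species, so make your process control by spiking E. coli into non-autoclaved water from the building. At about 10⁶ CFU per liter, assay both phases and look for over 60% in the flocs. Then run lower spikes through the whole procedure, since nondetects can be common at 10³ to 10⁴ CFU per liter, and quote the lowest level that you reliably detect in that water.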